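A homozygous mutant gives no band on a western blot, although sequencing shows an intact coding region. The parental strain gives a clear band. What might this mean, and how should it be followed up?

Most likely the mutant makes little or no protein because of a lesion outside the coding sequence. A promoter or enhancer mutation, an intronic insertion or a splicing defect would all escape exon sequencing, as could a rearrangement with a breakpoint in an intron.

First repeat the blot with fresh mutant and parental extracts from the same stage and tissue, checking transfer and loading with a total protein stain. Lyse directly in SDS sample buffer so that insoluble protein is included, and inspect the whole lane for shifted products.

The most informative next step is RT-qPCR, alongside RT-PCR across the full transcript. Little or no RNA suggests failed transcription or RNA decay, so examine the promoter, introns and UTRs by long-range PCR or long-read sequencing. Products of the wrong size suggest missplicing and should be sequenced. Normal RNA points to poor translation or unstable protein, so check the 5' UTR and consider loss of a stabilising partner. If "intact" allows for a missense change, that could destabilise the protein or destroy the epitope, which an antibody against another region would help distinguish.

If the locus looks normal throughout, test the mutant over a deletion or known null. Restored protein suggests a recessive mutation elsewhere, which you can map, while continued absence implicates the locus itself.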